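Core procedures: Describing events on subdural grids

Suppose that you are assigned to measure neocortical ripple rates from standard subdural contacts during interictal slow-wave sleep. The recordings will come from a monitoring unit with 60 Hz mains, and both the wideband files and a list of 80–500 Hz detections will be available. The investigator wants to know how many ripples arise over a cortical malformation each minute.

The 60 Hz mains sits exactly where your frequency search must begin. You need to look that low because roughly a fifth of such sleep detections, taken together, peak beneath 80 Hz despite sharp filtering and spike screening.

1. Handle line noise first, so hum cannot pose as an oscillation.

2. Apply a Stockwell transform to one wideband second per event. At the filtered Hilbert envelope's crest, find the 60–500 Hz peak. Band-passed data would conceal low peaks. Treat 60 Hz readings as inexact.

3. Screen out spikes by locating the trough between 40 Hz and the peak. Across the envelope's half-maximum width, trough/peak power must stay under 0.8, and peak power must exceed half the nearest maximum below the trough. Discard peaks beyond 500 Hz as possible artifacts.

4. Review about 50 survivors per patient. Nearly no low peaks means ordinary labels suffice.

5. Otherwise, try a separate gamma count first. To avoid removing real ripples, move only events with several regular raw periods over 12.5 ms, a low peak after baseline correction, and no distinct peak above 80 Hz.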